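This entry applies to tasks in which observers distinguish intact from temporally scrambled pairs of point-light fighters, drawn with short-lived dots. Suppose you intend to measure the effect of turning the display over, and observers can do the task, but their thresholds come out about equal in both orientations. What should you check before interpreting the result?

Check which joints share a time offset. If a limb's joints all move by the same amount, equal thresholds are expected. Such shifts look like a good test of configural processing, yet produce no detectable inversion cost in observers who otherwise have a clear one. The result alone does not show that biological motion processing is absent.

To correct the stimulus, desynchronize the joints inside each limb. Leave out the head and retain three randomly selected limbs per fighter, with three joints apiece. Generate three random offsets and distribute them over each limb's joints in shuffled order. A working display lasts 1.5 seconds and samples the 18 joints with nine dots, each changing joints after 120 milliseconds.

Also confirm that intact and scrambled alternatives are presented identically, and that both are upside down on inverted trials.

With this arrangement, the inverted threshold divided by the upright threshold averages about two, with individual scatter. Rerun both orientations with the corrected stimulus, varying the offset spread to locate 75 percent correct.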